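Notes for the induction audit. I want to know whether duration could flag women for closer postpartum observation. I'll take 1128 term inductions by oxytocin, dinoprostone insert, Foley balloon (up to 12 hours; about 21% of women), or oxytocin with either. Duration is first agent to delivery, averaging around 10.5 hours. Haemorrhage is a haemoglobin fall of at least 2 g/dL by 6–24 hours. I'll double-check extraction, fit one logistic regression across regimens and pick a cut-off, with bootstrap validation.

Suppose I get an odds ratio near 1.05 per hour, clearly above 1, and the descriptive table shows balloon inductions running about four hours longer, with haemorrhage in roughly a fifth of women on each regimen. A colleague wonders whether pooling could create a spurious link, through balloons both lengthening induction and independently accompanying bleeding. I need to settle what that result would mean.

The result would mean that longer inductions are associated with more haemorrhage in this cohort, and that pooling the regimens does not explain the link. I can keep the single regression.

For balloons to create a spurious association, they would need both to lengthen induction and to carry a higher bleeding risk. The first holds, by about four hours. The second does not, because haemorrhage runs at roughly a fifth on every regimen. Adding a group with longer inductions and the same bleeding rate cannot produce an upward slope, so the slope must come from differences among women on the same regimen.

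If anything, pooling flattens it slightly. Four extra hours at 1.05 per hour multiplies the odds by about 1.2, which would take a 20% risk to roughly 23%. The balloon group shows no obvious excess, and a gap that small is around the sampling error for some 240 women anyway.

In practical terms, ten extra hours multiplies the odds by about 1.6, moving risk from 20% to roughly 29%. That is a useful but modest gradient, and duration need not cause the bleeding to serve as a flag.

I'll go ahead with choosing the cut-off and report its bootstrap-corrected sensitivity and specificity, along with the proportion of women flagged. Those figures will show whether the extra observation is worth the workload.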